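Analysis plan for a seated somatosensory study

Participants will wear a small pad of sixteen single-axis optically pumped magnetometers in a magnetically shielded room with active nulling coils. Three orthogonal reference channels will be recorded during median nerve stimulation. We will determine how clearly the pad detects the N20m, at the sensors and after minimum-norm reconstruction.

Most analysts would first regress out the references and favour the tallest response, but height ignores noise. With clusters in small passive cylinders, subtracting uniform fields by first-order homogeneous field correction roughly halves sensor amplitude yet generally improves signal-to-noise ratio (SNR). That gain is unestablished in our room.

We will therefore process identical reference-regressed data with and without correction, comparing each participant's maximum sensor and source SNR (|peak mean − baseline mean| / baseline standard deviation). General improvement at plausible sites will mean keeping it, regardless of shrinkage. Mixed findings will mean reporting both, and anything else, omission.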